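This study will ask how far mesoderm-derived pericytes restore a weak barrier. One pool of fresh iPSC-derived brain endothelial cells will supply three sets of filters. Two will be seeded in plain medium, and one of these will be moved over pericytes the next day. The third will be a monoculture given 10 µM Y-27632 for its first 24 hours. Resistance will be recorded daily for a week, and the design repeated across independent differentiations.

Plating without the ROCK inhibitor Y-27632 roughly halves peak monoculture resistance, which exaggerates pericyte benefit when the question concerns improving a sound barrier. Here recovery is the question and a treated reference is included, so that plating supplies the intended deficit.

For each differentiation, we will subtract blank-filter resistance, multiply by membrane area and average the insert peaks within each group. Restoration will equal the co-culture's gain over untreated monoculture, divided by the reference's gain over untreated monoculture. We will proceed as designed and report this fraction with its confidence interval.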